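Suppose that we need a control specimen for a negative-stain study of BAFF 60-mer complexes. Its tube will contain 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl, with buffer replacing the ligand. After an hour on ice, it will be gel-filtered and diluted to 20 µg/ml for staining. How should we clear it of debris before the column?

So much protein might seem certain to crowd the grid, but the final dilution takes care of that.

Clearing does mean rejecting part of a sample, which biases the result whenever the target collects in that part. Dye assays of bacterial films suffer in this way when ethanol leaves some stain behind in the vial. Likewise, BAFF 60-mer mixed with atacicept precipitates on ice, and its pellet must be kept, warmed and chromatographed at room temperature.

That loss requires a complex, and this tube has no BAFF with which to form one. Free atacicept remains in solution in the cold. Clear the control in the ordinary way, by spinning at 4°C, discarding any debris and loading the supernatant. Collect the receptor peak, dilute it and stain with 2% uranyl formate.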